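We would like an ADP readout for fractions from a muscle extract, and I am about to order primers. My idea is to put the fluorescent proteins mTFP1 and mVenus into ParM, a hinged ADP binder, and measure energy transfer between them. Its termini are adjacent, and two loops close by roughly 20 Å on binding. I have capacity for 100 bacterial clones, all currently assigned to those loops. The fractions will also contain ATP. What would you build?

Most people would start with those loops, but give half your clones to terminal fusions. In ParM, fusing the adjacent termini produces a working sensor and more candidates in bacterial screening than the loop insertions do. Why the loops do worse remains unexplained.

Cross native mTFP1 and four circular permutants, which have relocated chain ends, with the equivalent five forms of mVenus. Use these 25 pairs in both designs.

Desalt the lysates so that bacterial nucleotides cannot saturate the sensor, then read them with and without ADP at fixed pH. Keep clones whose two emission peaks reproducibly move oppositely. Retest purified hits beside a mutant unable to bind ADP, and fix the assay if that mutant responds.

Expect ADP to raise the ParM terminal sensor's donor-to-acceptor ratio by up to about 10% in solution. Acidity and ATP also trigger it, and around 50 μM ATP abolishes its ADP response, so buffer your fractions and calibrate with nucleotide mixtures.

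Pursue insertions if they respond better. Otherwise, keep the terminal fusion and try three, five and seven residues in each linker.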